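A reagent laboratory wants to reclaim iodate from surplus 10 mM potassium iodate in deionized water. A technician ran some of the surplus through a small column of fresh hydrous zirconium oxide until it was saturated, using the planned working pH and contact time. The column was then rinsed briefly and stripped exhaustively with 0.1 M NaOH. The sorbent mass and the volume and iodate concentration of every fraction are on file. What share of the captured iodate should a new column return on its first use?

Each effluent fraction of volume ΔV entered carrying C₀ΔV of iodate and left carrying CΔV. The difference stayed in the column, so uptake on a sorbent mass m is

q = Σ(C₀ − C)ΔV/m.

Alkali then frees the reversibly held iodate. Strip fractions of concentration Cₛ and volume ΔVₛ give a release of

s = ΣCₛΔVₛ/m.

The residue is therefore q − s, and recovery is R = s/q.

Nothing in this balance makes the residue a constant, either per gram or as a fraction. It appears after concentrated, competitor-free loading and largely disappears with more dilute, sulfate-bearing feed, possibly because sulfate competes for the irreversible sites. Carrying R from the first kind of feed to the second would understate recovery.

Here, however, the liquid to be processed is itself 10 mM pure iodate, and the test used its working pH and contact time. Whatever residue formed in the test should also form in use. Calculate s/q from the existing fractions, confirm any shortfall by measuring iodine on the solid, and report that ratio as the expected first-use recovery.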